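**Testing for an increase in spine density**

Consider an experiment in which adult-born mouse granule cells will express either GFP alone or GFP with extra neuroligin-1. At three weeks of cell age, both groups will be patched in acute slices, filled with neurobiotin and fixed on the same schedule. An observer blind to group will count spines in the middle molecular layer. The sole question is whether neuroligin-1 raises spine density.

The ordinary two-group comparison answers this question. Divide each cell's spine count by the dendritic length examined, average the cells from each mouse, and compare the groups with the mouse as the unit. As in any such experiment, keep brightness, filling duration and time since slicing comparable.

Preparation becomes a concern when densities travel between filled slices and perfusion-fixed tissue. Filled granule cells of this age yield only a little more than half the perfused density, a gap that can persist with intense labeling. Setting filled, treated cells against perfused controls could therefore conceal an increase, and a perfused baseline would overstate the absolute gain to expect in slices.

Here, both groups pass through the same procedure, and only the direction of the effect is sought. No perfused value enters the analysis. Neuroligin-1 raises density by a similar proportion in either preparation, and routine counts of filled cells detect that rise against filled controls.

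Run the experiment as designed, with no conversion or extra perfused group, and report the filled-cell densities and their ratio with a confidence interval.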